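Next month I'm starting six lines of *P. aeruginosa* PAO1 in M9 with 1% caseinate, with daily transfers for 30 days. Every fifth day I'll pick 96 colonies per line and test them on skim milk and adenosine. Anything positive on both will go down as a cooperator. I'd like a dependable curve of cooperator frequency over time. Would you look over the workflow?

Put every colony, especially the double positives, on a third plate: M9 agar without ammonium, supplemented with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG). Your two tests both pass rpoS mutants, which do poorly on casein by themselves but beat cooperators when scarce. Within three weeks they can account for roughly 25% of a line, so your curve could stay high while cooperation declines.

Give each batch an ancestral PAO1 patch and an rpoS null patch, and incubate at 37°C for 24 hours. Isolates that barely grow, or don't grow at all, have most likely lost RpoS function.

Next, catch partial mutants by starting the triple positives in liquid NAG medium at OD600 0.05. After 18 hours, expect wild type above 1, while partial mutants may reach only about 0.2.

Sequence rpoS in a handful of failures. Grow each for 24 hours in your caseinate medium, alone and mixed 1:99 with a cooperator of matching psdR status, since psdR loss itself speeds growth. Include some triple positives for comparison. Cheaters will lag alone but gain in the mixture.

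For your curve, count only isolates that pass milk, adenosine and NAG.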